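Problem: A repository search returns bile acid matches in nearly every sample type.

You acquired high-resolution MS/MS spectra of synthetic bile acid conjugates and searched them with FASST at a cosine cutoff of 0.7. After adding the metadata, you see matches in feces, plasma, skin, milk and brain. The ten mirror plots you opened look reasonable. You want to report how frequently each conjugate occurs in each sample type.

Scores from an indexed search describe simplified spectra, which may lack the very peaks that would rule a match out. When a few shared fragments dominate, as few as a tenth of the hits may hold up. Ten good mirror plots cannot clear the rest.

1. Download the original scan for every hit through a spectrum resolver, and set aside failed retrievals.
2. Match unfiltered peaks one-to-one within 0.02 Da. With consistently scaled intensities a and b, calculate Σ(aᵢbᵢ)/√(Σa² × Σb²). Sum matched peaks on top and all peaks underneath.
3. Accept values above 0.7 with three or more matched ions. Inspect borderline cases and sparse sodium adduct spectra manually.
4. Tabulate survival for each query, because one correction factor will not fit them all.
5. Rebuild the counts from accepted hits, stating whether they represent spectra or samples. Check whether the pattern changed and whether it follows instrument type.

Isomers can still pass, so search your queries against established libraries to gauge ambiguity, and confirm key findings with standards. A vanished match does not establish absence.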